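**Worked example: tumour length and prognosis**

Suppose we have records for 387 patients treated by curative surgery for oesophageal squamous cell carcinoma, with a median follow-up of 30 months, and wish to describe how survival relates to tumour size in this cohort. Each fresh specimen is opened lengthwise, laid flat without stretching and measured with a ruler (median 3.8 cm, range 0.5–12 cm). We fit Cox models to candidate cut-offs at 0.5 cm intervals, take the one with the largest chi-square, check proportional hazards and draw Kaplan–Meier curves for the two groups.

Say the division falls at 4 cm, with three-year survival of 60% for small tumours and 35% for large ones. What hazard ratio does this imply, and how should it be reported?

The implied hazard ratio is about 2.1, meaning that patients with large tumours die at roughly twice the rate of those with small tumours during follow-up.

Under proportional hazards, survival in one group equals survival in the other raised to the power of the hazard ratio. Therefore:

HR = ln(0.35) / ln(0.60) = (−1.050) / (−0.511) ≈ 2.06.

A division at 4 cm lies close to the median, so the groups are similar in size. Assuming roughly 180 deaths, the standard error of the log hazard ratio is about 2/√180, or 0.15. This gives a rough 95% interval of 1.5–2.8, although the report should use the fitted model's values.

Would choosing the cut-off by another criterion change the conclusion? The log-rank test is essentially the Cox score test and should select the same or a nearby value. A median split would fall at 3.8 cm. Even a move to 3.5 or 4.5 cm would reassign only patients near the boundary, leaving most in their original groups. The percentages would shift somewhat, but a 25-point survival gap would be very unlikely to disappear. Our aim is to describe this cohort, which does not require 4 cm to be a unique biological threshold.

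The selection method should be stated, since taking the largest chi-square somewhat flatters the estimate and its p value. Here a chi-square of roughly 23 would remain significant even after correction for about 20 candidate cut-offs.

Alongside the Kaplan–Meier curves, group sizes and confidence interval, we would write: “In this cohort, longer tumours were associated with poorer survival. At a 4 cm cut-off, selected by maximising the Cox chi-square, three-year survival was 35% for large tumours and 60% for small tumours (unadjusted hazard ratio approximately 2.1).”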